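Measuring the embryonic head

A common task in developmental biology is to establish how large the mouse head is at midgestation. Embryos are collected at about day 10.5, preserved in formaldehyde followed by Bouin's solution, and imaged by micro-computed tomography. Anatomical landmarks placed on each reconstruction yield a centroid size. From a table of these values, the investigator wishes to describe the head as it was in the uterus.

Most investigators first add a standard 10–20% for shrinkage. The loss, however, depends on the fixative. Bouin's can remove slightly over a quarter of linear size, probably by dehydration, whereas formaldehyde–glutaraldehyde mixtures usually remove less than a tenth. A single allowance misses in both directions.

The appropriate relation is:

Fresh size = measured size / fraction retained.

For overnight 4% formaldehyde followed by 3.5 hours in Bouin's, start with 0.735. A measured 3.3 mm thus becomes approximately 4.5 mm, and both values should be reported with the factor. No cube root is taken, since centroid size is linear.

This divisor is provisional, as laboratories report mixed results. It assumes equal shrinkage along all axes and should not be carried over to ossified skulls. Verify it by photographing the same submerged, identically posed embryos before and after processing, then dividing processed by fresh mean centroid size.

Rescaling cannot repair shape. Formaldehyde with 1% glutaraldehyde holds size well yet can distort during scanning in air, making 5% glutaraldehyde the better starting choice for shape work.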